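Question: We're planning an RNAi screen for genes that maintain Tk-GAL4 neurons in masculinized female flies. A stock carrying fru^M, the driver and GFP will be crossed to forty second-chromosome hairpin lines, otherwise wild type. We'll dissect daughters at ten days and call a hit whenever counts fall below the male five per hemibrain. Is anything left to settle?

Best answer: You've borrowed a threshold from one genotype to judge another. Having at least one working copy of a developmental switch in each doesn't ensure a shared baseline, and if the baseline is lower, harmless treatments look damaging.

Each hairpin line contributes normal fru, making the daughters fru^M/+. These females fall short of the male count without any knockdown, so you would collect false hits and mistake incomplete specification for failed maintenance.

Full specification occurs with fru^M over the fru^4-40 deficiency, although the productive copy number is identical and the explanation is unknown. Put fru^4-40 into the driver stock and fru^M into the hairpin lines, or the reverse, so that every scored daughter is fru^M/fru^4-40. Keep the hypomorphic fru^FLP out of the scheme. Then pilot a control hairpin in that exact genotype, count dim cells too, and set your threshold from those females.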